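Does everything that precipitates with cellulose belong to it? Chemists who graft a crosslinked polymer onto dissolved cellulose recover their product by adding water. Loose polymer particles get trapped, survive washing and inflate the infrared estimate of grafting, unless they are spun and filtered out first. Any fraction collected by a crude rule can contain much besides the thing on its label. With that in mind, I turn to your proposal.

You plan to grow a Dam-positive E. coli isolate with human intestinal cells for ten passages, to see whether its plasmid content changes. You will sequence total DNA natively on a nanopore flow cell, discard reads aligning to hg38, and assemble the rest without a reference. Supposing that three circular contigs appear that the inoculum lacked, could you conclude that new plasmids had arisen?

I would say no, because failing to align is another crude rule, and it collects whatever the aligner cannot place. Your leftover reads are the precipitate, and human repeats are the trapped particles. They inflate bacterial depth and can assemble into false plasmids.

You cannot centrifuge reads, but you can sort them before assembly by Dam 6-methyladenine, which human DNA lacks and which can be called without a bacterial reference. Basecall with a model for that modification. As a provisional cutoff, keep non-host reads with at least three confidently called Dam sites, half or more methylated. Then reassemble, and count a circle as a candidate plasmid only if it carries the methylation and matches no human repeat.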